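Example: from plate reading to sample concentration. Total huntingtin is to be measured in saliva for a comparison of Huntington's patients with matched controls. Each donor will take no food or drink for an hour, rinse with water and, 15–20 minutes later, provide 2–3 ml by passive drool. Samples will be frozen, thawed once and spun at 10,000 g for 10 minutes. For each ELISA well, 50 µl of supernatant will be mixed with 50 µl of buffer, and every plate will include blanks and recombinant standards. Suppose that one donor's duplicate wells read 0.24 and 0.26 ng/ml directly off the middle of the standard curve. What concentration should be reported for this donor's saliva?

Your duplicates average 0.25 ng/ml, agree closely and sit in the middle of the curve, where interpolation is most dependable. That value describes the mixture in the well. Because you combined 50 µl of supernatant with 50 µl of buffer, the supernatant was twice as concentrated. This takes the standards to be labelled with their actual concentrations as loaded, which is the usual practice. The collected volume of 2–3 ml does not enter the calculation, and spinning adds no dilution.

You might wonder whether hydration or leftover rinse water makes the figure misleading. At a rough resting flow of 0.3–0.4 ml per minute, the 15–20 minute wait produces several millilitres of saliva, replacing the millilitre or so left in the mouth several times over. Little rinse water should remain. Hydration and flow can still vary between donors, and a systematic difference could matter when you interpret the group comparison, so collection time and total protein are useful alongside the result. They don't change the concentration in the sample this donor gave, however, and call for no correction here.

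Report 0.50 ng/ml total huntingtin in this donor's clarified saliva, measured against the recombinant standard. That is the mean of 0.25 ng/ml multiplied by the dilution factor of two, with the individual wells corresponding to 0.48 and 0.52 ng/ml.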